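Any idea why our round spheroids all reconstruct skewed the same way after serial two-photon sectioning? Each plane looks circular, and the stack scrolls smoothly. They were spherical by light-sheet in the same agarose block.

Your stack is most likely sheared, with each plane displaced slightly sideways from the last. That preserves circular sections and smooth scrolling while making every sphere lean the same way. The light-sheet result argues against embedding distortion, and simply tilting a sphere cannot skew it.

Plot the XY centres of several spheroids against depth, in both raw and reconstructed images, then consider these causes in order:

1. The block creeps during cutting, possibly pushed by the blade, which stage coordinates would miss. Suspect this if drift follows the blade direction and disappears in a z stack taken without cutting. Try regluing a shorter block and slowing the blade.
2. The reconstruction adds an offset. If the raw centres stay still, look for an inherited deskew setting, an incorrect stage transform or accumulating slice registration. Rebuild with deskew and registration off.
3. The block moves sideways as it advances. If the raw centres drift along parallel straight lines even without cutting, the stage travel is probably misaligned with the imaging axis. Have it aligned or calibrate the offset per section.

You can usually rescue existing data by fitting the shared drift and shifting each plane back. Validate against the light-sheet volume, so that you aren't merely forcing the spheroids to look round. If they end up upright but elongated or flattened, check the z spacing against the actual advance per section.

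In future blocks, embed fluorescent agarose beads spanning several sections (about 90 µm for 15 µm cuts), ideally a few hundred per plane. Each bead's cross-sections should share one XY centre, so match them between planes and solve for all offsets together by least squares.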